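Can more replicates rescue a measurement that keeps missing the same things? I've been reading about software that outlines leaf surface cells. It can report them as too small and round, probably because it skips or splits the large, wavy ones. A mutant with extra lobes may then look normal, however many cells are processed.

Root bacteria pose a similar problem. Rinsing a seedling strips off the bulky growth of clumping strains, so plate counts underrate them against strains that live dispersed. Extra seedlings just repeat the loss. In both, recovery depends on a trait that differs between the groups, and the comparison itself gets bent.

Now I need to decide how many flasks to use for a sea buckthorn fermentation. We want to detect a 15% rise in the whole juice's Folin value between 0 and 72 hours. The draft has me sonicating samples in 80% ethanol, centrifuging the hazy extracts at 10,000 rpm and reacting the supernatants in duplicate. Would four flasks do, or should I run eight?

That spin selects what I measure, and if it withholds different shares from different groups, replication only sharpens a wrong difference. My pellet corresponds to the skipped cells and washed-off bacteria, since it probably carries reactive compounds. Spinning first takes about a fifth to a third off this juice's values, unevenly enough to flatten a substantial rise. Even with eight flasks I might conclude that fermentation did little.

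Before choosing a number, then, I must move clarification to after the reaction. Merely swapping the spin for a filter won't do. I'll react well-resuspended extract, pass it through 0.22 μm nylon and read straight away at 760 nm, with standards and blanks treated alike. In a pilot I'll split the first and last extracts between both orders to see the shortfall, and I'll calculate the flask number from the between-flask scatter of the values filtered after reaction.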